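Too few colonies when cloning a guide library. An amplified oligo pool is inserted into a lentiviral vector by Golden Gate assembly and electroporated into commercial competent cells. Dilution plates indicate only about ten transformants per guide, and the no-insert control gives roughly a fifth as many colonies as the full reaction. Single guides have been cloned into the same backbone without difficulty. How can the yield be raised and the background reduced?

The likeliest problem is the insert, followed by losses at cleanup and electroporation. The backbone works for single guides, and its background looks large partly because true clones are scarce, so a tenfold better yield could bring it down to about 2%.

1. Check the insert first. Confirm that the amplicon has the correct enzyme sites, orientation and overhangs, with about six extra bases beyond each site, since single guides cloned as annealed oligos never test these. Overamplification also produces heteroduplexes that clone poorly, often seen as a slower band or smear. Reamplify for about 10 to 15 cycles, stopping before the plateau, and purify with a method that retains short fragments.

2. Test the electroporation with 10 pg of pUC19, expecting around 10^10 colonies per µg. Isopropanol-precipitate the assembly, wash with 70% ethanol and resuspend in a few microliters of water, because salt and ligase reduce efficiency. Use about 100 ng per 25 µL of cells and recover immediately in warm medium for an hour.

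3. Predigest the vector and gel-purify the backbone away from stuffer and uncut plasmid, using blue light because UV damage can cost much of the yield. After assembly, digest again with fresh enzyme to remove remaining parental plasmid.

4. Refresh the assembly with new enzyme and ATP-containing buffer. Use roughly a 3:1 to 5:1 molar ratio of insert to vector, which is only a few nanograms per 100 ng of backbone. Run 30 cycles of five minutes each at 37°C and 16°C with Esp3I, or 42°C and 16°C with BsmBI-v2.

One pilot will separate these causes: run pUC19, no insert, the pool and a single-guide amplicon with identical flanks. Poor pUC19 implicates the cells or pulse, failure of only the pool implicates its amplification, and failure of both inserts implicates the flanks, assembly or cleanup.

Then scale to enough parallel electroporations for at least 100 colonies per guide, ideally 500, and sequence the plasmid pool to check evenness. If yield stays low, add homology arms by PCR and use Gibson assembly.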